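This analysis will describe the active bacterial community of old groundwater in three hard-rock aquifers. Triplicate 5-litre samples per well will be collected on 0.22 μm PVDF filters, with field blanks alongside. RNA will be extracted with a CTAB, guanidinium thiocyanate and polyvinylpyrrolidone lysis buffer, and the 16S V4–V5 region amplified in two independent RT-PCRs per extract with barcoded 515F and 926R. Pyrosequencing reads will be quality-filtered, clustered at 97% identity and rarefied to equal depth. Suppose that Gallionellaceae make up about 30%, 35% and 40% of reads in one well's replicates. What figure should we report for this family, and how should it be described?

Let's put rough numbers on what reaches the PCR. At perhaps 10,000 to 100,000 cells per millilitre, five litres gives us 50 to 500 million cells. Even with poor recovery, that should provide ample template, so reagent contamination is unlikely to supply a third of the reads. The field blanks will check this.

Could genomic DNA be supplying the signal? It can survive extraction, no DNase step is listed, and the primers would amplify it. However, a cell carries about one to a few copies of the 16S gene, against hundreds to thousands of ribosomes even when growing slowly. If reverse transcription converts only a tenth of those, cDNA still leads by roughly ten to a hundredfold, before any preferential recovery of RNA. DNA would need to rival the cDNA and have a very different composition to overturn our figure. That is unlikely unless the RNA is badly degraded, and a reaction without reverse transcriptase would reveal it.

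Could the family increase during sampling? Gallionellaceae include iron oxidisers that benefit when a little oxygen enters iron-bearing water. But filtration takes roughly tens of minutes to an hour or two, whereas their doubling takes many hours, and ribosome pools change much more slowly than messenger RNA. With a purged well and promptly preserved filters, we would not expect sampling to create this dominance.

We should report the mean, about 35%, with a range of 30–40% (standard deviation five percentage points, three samples). We can describe it as the family's relative abundance among RNA-derived 16S reads in that well's water, making Gallionellaceae a major part of the potentially active community. Because ribosome content, lysis and amplification differ among taxa, it does not mean 35% of cells or of metabolic activity. It is consistent with iron oxidation being important there, without measuring its rate.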